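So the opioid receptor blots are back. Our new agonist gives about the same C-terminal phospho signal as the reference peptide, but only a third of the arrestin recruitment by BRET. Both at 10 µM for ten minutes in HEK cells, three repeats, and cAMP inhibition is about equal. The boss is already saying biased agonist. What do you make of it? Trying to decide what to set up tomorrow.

It could be bias, but partial agonism is my first bet. Amplification lets a weak agonist max out cAMP inhibition, while arrestin recruitment tracks efficacy more closely. Your phospho signal may also have plateaued, or report just one of several sites arrestin needs. Check the antibody's specificity too: if it accepts either of two neighbouring phosphosites, singly and doubly phosphorylated receptors can look alike, and you would need state-specific antibodies or mass spectrometry to separate them.

Tomorrow I would set up:

1. Full cAMP and BRET curves for both ligands, from 10 pM to 30 µM at matched times, with morphine as a partial agonist comparator if this is the mu receptor.
2. The same cAMP curves with receptor reserve reduced, for mu using about 100 nM beta-funaltrexamine for 30 minutes, then washing.
3. A 30-minute BRET time course to catch slow recruitment.

If your compound's cAMP maximum falls first, that supports lower efficacy. If it holds up like the reference while arrestin stays low, bias becomes credible.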